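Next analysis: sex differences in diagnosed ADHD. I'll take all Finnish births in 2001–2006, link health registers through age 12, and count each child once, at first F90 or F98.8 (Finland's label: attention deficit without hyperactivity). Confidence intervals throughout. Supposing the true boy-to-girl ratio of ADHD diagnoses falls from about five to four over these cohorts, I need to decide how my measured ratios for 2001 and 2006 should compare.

Each cohort's ratio is the proportion of boys diagnosed by age 12 divided by the proportion of girls diagnosed. Both sexes have the same follow-up and the same registers, and counting only the first code prevents repeat visits from inflating either total. Any incompleteness that affects the sexes in equal proportion cancels.

Could F98.8 bring in children without ADHD? Internationally it is a residual category that also covers habits such as nail-biting and thumb-sucking. Finland, however, labels it as attention deficit without hyperactivity, so most children given the code should be ones I want to count. The remainder would be a minority within the less used of my two codes.

As a rough illustration, adding two wrongly included children per hundred true cases, split equally between the sexes, would turn ratios of 5 and 4 into about 4.8 and 3.9. The decline survives almost intact. To erase it, I would need about eleven such children per hundred in 2001 and none in 2006, and there is no reason to expect that pattern. I'll keep F98.8, especially as dropping it would lose inattentive cases, which make up a larger share of diagnoses in girls.

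For precision, each cohort should contain somewhere near 55,000 to 60,000 children. If roughly 1 to 1.5% of girls are diagnosed, I'll have a few hundred female cases per cohort, giving 95% intervals of roughly 10 to 15% either side of each ratio. The two intervals may overlap, so I'll assess the change with a sex-by-birth-year interaction across all six cohorts.

My measured ratio should be about five for 2001 and about four for 2006, a fall of roughly a fifth. Boys will still predominate, while girls' share of diagnoses rises from about 17% to 20%.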